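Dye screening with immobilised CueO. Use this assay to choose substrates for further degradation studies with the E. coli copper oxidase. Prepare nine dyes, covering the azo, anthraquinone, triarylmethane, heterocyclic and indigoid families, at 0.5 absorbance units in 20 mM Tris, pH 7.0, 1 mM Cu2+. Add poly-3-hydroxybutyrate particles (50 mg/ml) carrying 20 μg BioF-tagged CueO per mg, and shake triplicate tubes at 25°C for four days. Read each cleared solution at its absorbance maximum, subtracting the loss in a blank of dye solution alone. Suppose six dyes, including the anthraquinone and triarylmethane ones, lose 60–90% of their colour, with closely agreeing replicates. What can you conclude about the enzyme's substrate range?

Imagine you take these six dyes forward and find no degradation products for several, although the blanks were stable and the replicates agreed. The step to revisit would be clearing the solution. Any dye bound to the particles leaves with them, and your blank contains no particles to reveal that. Adsorption would also be highly reproducible.

Could it account for 60–90% loss? An absorbance of 0.5 corresponds to roughly 5–50 μM for many dyes, or a few to a few tens of micrograms per millilitre. With 50 mg/ml polyester, binding well under 1 μg of dye per mg would suffice. That is a modest loading after four days of shaking, especially for aromatic anthraquinone and triarylmethane dyes on a hydrophobic surface. The particles also carry 1 mg/ml protein, roughly 15 μM, which offers further binding sites at a concentration comparable to the dye. CueO may well oxidise some of these compounds, but adsorption is large enough to mimic the entire result.

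You can conclude only that the loaded particles remove six dyes from solution. Adsorption probably contributes substantially, so you cannot yet call those six substrates or rank them. Repeat with bare particles and, ideally, particles carrying inactive BioF-CueO, in the same copper-containing buffer. Inspect the pellets and extract them with a suitable solvent to see how much intact dye returns. Advance dyes that show loss dependent on active enzyme, supported by new products on LC or decolorisation by soluble CueO.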